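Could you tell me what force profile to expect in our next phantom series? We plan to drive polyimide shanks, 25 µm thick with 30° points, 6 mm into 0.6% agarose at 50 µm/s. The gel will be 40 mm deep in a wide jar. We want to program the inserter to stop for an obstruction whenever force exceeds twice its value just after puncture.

People often worry about sensing the container's floor, but yours will be 34 mm below a microscopic tip. I would look harder at using the start of a long stroke to define normal for all of it. As a tool goes deeper, more of its surface rubs, and the material ahead may change how it breaks. Either can raise the load with nothing in the way.

Your stop rule assumes a plateau lasting 6 mm. If force drifts upward, it will abort sound insertions and report obstructions that don't exist.

For the first 1.5 mm, tips like yours tend to cut a straight crack at nearly unchanging force. Blunter or thicker ones can form cones and compress the gel, with slopes tens of times larger. But results for sharp probes are inconsistent between labs, and force on a shank much like yours can rise about fivefold over 6 mm in agar. Friction may contribute to that, though the crack mode there is unknown. I can't promise a plateau from geometry.

Run pilots to 6 mm with the stop rule off and plenty of sensor headroom. Film them with DiI at 2 mg/mL in ethanol, looking for any change from straight to conical cracking, and record withdrawal, where a sizeable pull suggests friction or adhesion. Use both observations before explaining a rise, and film again if you add lubricant. Then set the threshold at each depth above the range of those unobstructed traces.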